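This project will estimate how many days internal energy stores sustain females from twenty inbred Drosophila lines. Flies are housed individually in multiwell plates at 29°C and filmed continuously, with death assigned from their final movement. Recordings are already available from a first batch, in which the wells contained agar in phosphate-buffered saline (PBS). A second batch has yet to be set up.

**Rationale.** Recorded deaths result from both calorie withdrawal and the substrate in the well. PBS can shorten life below what stores would support, so the first batch will serve only for matched comparisons on PBS.

**Primary condition.** New wells will contain 2% agar with the holidic diet's buffer and minerals, added from sterile stocks at 60°C. Amounts per litre, subject to verification, are 3 mL glacial acetic acid, 3 g KH₂PO₄, 1 g NaHCO₃, 250 mg each CaCl₂·6H₂O and MgSO₄, 25 mg each FeSO₄·7H₂O and ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Plates will be replaced every 48 hours until all flies die, which may take about ten days.

**Controls.** Because the benefit is not widely replicated, each line will also receive PBS, water agar and pH-matched mineral agar omitting acetic acid.

**Analysis.** We will report Kaplan–Meier medians by line and medium, without rescaling earlier data. Where calorie-free substrates disagree, shorter survival will not be attributed solely to stores. Exhaustion will be claimed only if triglyceride and glycogen assays of moribund flies support it.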